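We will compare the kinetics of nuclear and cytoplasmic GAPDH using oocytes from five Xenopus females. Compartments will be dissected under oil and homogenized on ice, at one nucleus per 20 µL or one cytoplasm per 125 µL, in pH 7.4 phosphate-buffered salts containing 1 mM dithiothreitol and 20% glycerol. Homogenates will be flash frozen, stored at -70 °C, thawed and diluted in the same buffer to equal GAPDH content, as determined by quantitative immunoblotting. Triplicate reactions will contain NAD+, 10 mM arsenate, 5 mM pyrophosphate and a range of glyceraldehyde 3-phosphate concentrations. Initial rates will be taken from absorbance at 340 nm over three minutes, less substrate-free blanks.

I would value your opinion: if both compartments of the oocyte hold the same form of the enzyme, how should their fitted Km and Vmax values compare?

GAPDH uses an active-site cysteine to oxidise glyceraldehyde 3-phosphate while reducing NAD+. Arsenate replaces phosphate and yields a product that hydrolyses spontaneously, so the initial rise at 340 nm tracks forward turnover. Km is independent of the amount of enzyme, whereas Vmax is proportional to the amount that is active.

Because an immunoblot also counts inactive protein, unequal freezing damage could create a false Vmax difference. That would require one homogenate to be much less protected than the other. Both, however, undergo the same flash freezing and thawing in the same buffer, with 20% glycerol stabilising the tetramer and dithiothreitol keeping the cysteine reduced. The larger cytoplasm also goes into a larger volume, narrowing the difference in protein concentration. Any loss should be small and similar in both.

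If the compartments hold the same form of the enzyme, their Km values should agree, and so should their Vmax values at equal GAPDH content. Expect overlapping saturation curves and nuclear-to-cytoplasmic ratios near one across the five females, within the precision of the assay and blots.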